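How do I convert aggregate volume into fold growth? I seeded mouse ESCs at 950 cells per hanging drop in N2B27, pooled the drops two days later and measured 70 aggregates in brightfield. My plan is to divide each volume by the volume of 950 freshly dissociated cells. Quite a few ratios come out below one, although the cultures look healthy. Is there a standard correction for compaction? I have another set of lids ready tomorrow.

Check the 950 before correcting for compaction. It is the input per drop, and in serum-free N2B27 that input is usually shared unevenly among several aggregates. Your calculation suits cultures that make just one, such as serum and LIF drops. Here it could understate growth severalfold.

Tomorrow, image around ten drops before disturbing them. Count and measure all their aggregates, however small. For roughly spherical ones, calculate volume as πd³/6, add the volumes within each drop, and divide that sum by the volume of 950 cells. This gives a volume ratio, which only approximates cell growth.

With a mean of k aggregates per drop, the average aggregate began with no more than 950/k cells. You cannot recover individual starting numbers for your 70, so report their size distribution without individual growth ratios. The behaviour is not well quantified, which is another reason to publish your own per-drop counts.

To follow individual aggregates from a known input, use N2B27 in non-adherent, round-bottomed wells and verify that each holds only one at 48 hours.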